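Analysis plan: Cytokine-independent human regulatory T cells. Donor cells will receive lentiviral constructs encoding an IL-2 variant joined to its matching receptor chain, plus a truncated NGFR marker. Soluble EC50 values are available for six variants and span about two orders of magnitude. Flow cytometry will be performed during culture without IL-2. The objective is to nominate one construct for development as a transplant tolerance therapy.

All six variants will be crossed with several glycine-serine and CD25-derived linkers spanning the modeled terminal distance. Soluble EC50 will exclude none, because a weak tethered ligand can sustain signaling while a potent one remains near the starved baseline. Evidence for this reversal is limited and comes from mouse cells, so this screen will determine the human ranking.

The primary endpoint is the NGFR-positive fraction on withdrawal day five divided by that on day one. Each ligand-linker pair will be ranked within donor, without averaging over linkers. Nomination requires supporting Bcl-2 and dye-dilution results.

Phospho-STAT5 at first expression and day three is secondary, since isolated signaling does not establish survival. It will be compared with starved and fed controls and examined in untransduced neighbors.

For failures, a declining peak with SOCS2 and CISH induction will suggest feedback. Persistently low signal without induction, despite transgene RNA, will prompt surface and total fusion staining.

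The nominee must retain responses to native IL-2 and other common gamma-chain cytokines, and will require lineage-restricted expression.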